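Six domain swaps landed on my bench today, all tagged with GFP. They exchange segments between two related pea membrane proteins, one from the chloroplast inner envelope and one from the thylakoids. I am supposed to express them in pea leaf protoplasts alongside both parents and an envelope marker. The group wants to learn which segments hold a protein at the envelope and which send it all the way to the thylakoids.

That is really two questions, and lighting can separate them. Chloroplasts keep importing in darkness while thylakoid delivery may stall. A standard dark night should thus give me a simple score of retained or released, but it could make every swap look incapable of reaching thylakoids.

I'll try the parents first, since I'm extrapolating from one overexpressed Arabidopsis protein and its truncations. Each transfection gets split in W5, with half kept dark and half under the peas' usual lamps for 12 hours at 22 °C. I'll reverse the donors' 12-hour light schedule so this falls within their day. A soluble stromal marker goes through both treatments and should stay off chlorophyll.

Next I'll score the swaps in darkness, correlating GFP with the envelope marker and chlorophyll in some 16 cells apiece. Strong marker overlap means retention, while an interior signal matching neither means release.

Every released swap then needs a lit incubation. If its chlorophyll correlation climbs to roughly 0.7, it can associate with thylakoids. If it stays stromal while the thylakoid parent moves, I can credit that segment with release only.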